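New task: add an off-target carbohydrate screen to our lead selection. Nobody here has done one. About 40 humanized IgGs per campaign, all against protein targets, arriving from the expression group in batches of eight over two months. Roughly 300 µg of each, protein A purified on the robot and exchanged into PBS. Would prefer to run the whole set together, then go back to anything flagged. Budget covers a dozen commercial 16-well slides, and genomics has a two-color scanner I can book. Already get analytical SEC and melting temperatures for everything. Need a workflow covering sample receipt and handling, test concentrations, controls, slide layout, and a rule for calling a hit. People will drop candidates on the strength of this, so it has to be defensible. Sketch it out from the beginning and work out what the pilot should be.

I'd stabilize, freeze on arrival and screen together, since 192 wells cover everything. Acid elution or freezing in plain PBS can create selective-looking false hits despite clean SEC.

1. Have eluates neutralized immediately. Measure concentration, reserve an unfrozen reference, add trehalose to 0.2 M, and make single-use 25 µg aliquots at −80 °C. Thaw once and spin.
2. Pilot two slides on different days, testing known glycan binders, clean IgGs and candidates, fresh versus frozen with trehalose. Include acid-stressed and repeatedly freeze-thawed unstabilized IgG to identify artifact-prone spots. Fix concentrations, gain and thresholds.
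3. Screen seven slides, each with six randomized candidates at 5 and 50 µg/mL, plus secondary-only, identically handled isotype, positive and polyreactive controls. Detect with fluorescent anti-human Fc.
4. Provisionally flag dose-dependent signals across replicate spots exceeding both five times the isotype and the negatives' mean plus five SDs. Distrust hits confined to artifact-prone spots.
5. Reserve three slides for retesting flags with fresh, SEC-purified material.

Drop candidates only when fresh material repeats and SPR or cell binding agrees. Check broad binders in a polyreactivity ELISA.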